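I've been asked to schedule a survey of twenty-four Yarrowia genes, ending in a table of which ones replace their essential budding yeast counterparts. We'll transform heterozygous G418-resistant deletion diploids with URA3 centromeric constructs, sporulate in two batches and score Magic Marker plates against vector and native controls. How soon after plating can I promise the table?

The date depends on whether a plate that looks like its blank is a finished result. In a mass selection, faint success and outright failure can look alike, probably because incidental colonies cover the difference. If I close the project at that stage, some working Yarrowia genes may enter the table as failures.

Magic Marker plates can drop about a third of true complementers, including partial ones and even yeast's own genes. It's an approximate figure with uneven support from other labs, so the schedule needs room to check it.

I'll book the dissection microscope for every negative or unclear gene, assuming at least twelve. At twenty tetrads each for construct, vector and native control, that's 720 tetrads to start. Each batch needs a week on nonselective medium, then replica plating, with spare sessions for any construct short of about fifteen plasmid-bearing wild-type spores. Recurring small or third spores go down as rescue if they prove G418-resistant, uracil-independent and unable to grow on 5-FOA. I'll promise the table for several weeks after plating, once those replicas are read.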